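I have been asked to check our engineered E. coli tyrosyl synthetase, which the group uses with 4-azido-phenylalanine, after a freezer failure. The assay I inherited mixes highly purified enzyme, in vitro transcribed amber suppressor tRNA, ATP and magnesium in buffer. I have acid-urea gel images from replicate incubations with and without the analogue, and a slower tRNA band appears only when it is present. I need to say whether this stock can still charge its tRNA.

I should take the analogue-dependent band shift at face value and report that the stock still charges tRNA.

I would hesitate if this were reporter fluorescence from tobacco BY-2 lysate. There, host enzymes seem able to put the same azide on the same suppressor, so dependence on the amino acid cannot establish that the added enzyme works. I would need an increase over a reaction missing only that enzyme. But my tubes hold a transcript, small molecules and one purified protein. There is no extract to supply a second synthetase, and the transcript was uncharged to begin with.

So I will do the usual analysis. For each lane, I will subtract local background and divide the shifted band's intensity by the sum of the shifted and unshifted bands. I will then compare that charged fraction with and without analogue across the replicates.

My report will give those fractions, the enzyme concentration and the incubation time. I will describe them as endpoint charging in buffer, which answers the question I was given.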